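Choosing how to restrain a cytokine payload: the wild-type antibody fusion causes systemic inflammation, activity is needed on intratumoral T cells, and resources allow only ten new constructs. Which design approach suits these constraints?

I'd use an affinity-attenuated cytokine targeted in cis to T cells, with PD-1 as the first choice because it is enriched on tumor-reactive cells. Weak receptor binding limits systemic signaling, while antibody binding can restore local potency.

Use one cytokine per antibody and a silent Fc. Spend five constructs on untargeted fusions of published or structure-guided mutants spanning roughly 10- to 1,000-fold attenuation, two on targeted versions of the best, and two on alternative linkers or positions, keeping one spare. Favor mutants that bind activated T cells poorly by flow but still signal at high concentrations (for IL-12, start with p40), since an antibody may add little to a cytokine that already anchors itself. This may vary by cytokine, so rank the targeted versions by selectivity for target-positive over target-negative primary cells, and confirm mouse cross-reactivity before testing tolerability.

Protease masking is the fallback if attenuation destroys activity or your antibody must target a tumor antigen, but optimizing both mask and cleavable linker can easily consume ten constructs.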